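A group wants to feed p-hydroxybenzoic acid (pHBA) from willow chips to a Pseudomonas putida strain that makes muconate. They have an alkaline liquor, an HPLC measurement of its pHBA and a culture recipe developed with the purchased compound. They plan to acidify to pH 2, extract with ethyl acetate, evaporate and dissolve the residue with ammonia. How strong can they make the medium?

Begin with what neutralization does. Every acid equivalent takes up one ammonia, whether or not HPLC detects it. For P moles of pHBA and X equivalents of other acids, the ammonium per pHBA is

R = (P + X)/P = 1 + X/P.

At pH 2, most carboxylic acids are uncharged and many enter the solvent. Evaporation concentrates them, so R can reach about four, and inhibition can outweigh any extra aromatic substrate.

If pH control adds a net a moles of ammonium per pHBA, a loading C leaves (R + a)C ammonium. For a tolerance L, it follows that

maximum C = L/(R + a).

Raising C therefore calls for shrinking X. Extract twice with equal volumes of ethyl acetate at pH 5.5, where stronger acids presumably stay behind as ions. Back-extract repeatedly into plain water, concentrate that water, and neutralize with ammonium hydroxide. Then assay ammonium and pHBA, looking for R near 1.

Check recovery from willow, and measure a and L for your Pseudomonas. Treat the calculated loading as a ceiling, since the evidence is limited and the unidentified acids may themselves inhibit.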